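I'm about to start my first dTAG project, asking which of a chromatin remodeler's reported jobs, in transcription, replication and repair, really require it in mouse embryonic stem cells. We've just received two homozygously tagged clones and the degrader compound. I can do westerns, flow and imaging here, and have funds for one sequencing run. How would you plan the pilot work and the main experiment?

I'd build the project around the first few hours after degradation and spend the sequencing on nascent transcription. Early defects are your best evidence of a direct requirement, since later ones may reflect altered cycling or differentiation.

For the pilot:

- Compare both untreated clones with the parental line for protein level, growth and Oct4, since the tag alone can impair function. Check karyotype and mycoplasma, and freeze early stocks.
- Try 5, 50 and 500 nM dTAG-13 or dTAGV-1, then sample the lowest dose giving maximal loss at 0.5, 1, 2, 4 and 24 hours. Aim for over 90% loss, including on chromatin, and quantify what remains against diluted untreated lysate. Use an antibody against the protein itself to catch untagged forms.
- Follow growth, death, cell cycle and Oct4 for 72 hours to find the window before secondary effects.

For the main experiment, use both clones with degrader or DMSO in three independent replicates, plus treated parental cells. Start at the earliest full depletion, often one to two hours.

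- For transcription, use TT-seq with a 10-minute pulse of 500 µM 4sU and spike-ins to reveal global shifts. Twelve clone libraries plus parental controls, at 30 to 50 million reads each, is reasonable. SLAM-seq is simpler if input or hands-on time is limiting.
- For replication, pulse with 10 µM EdU for 15 minutes and measure intensity within S phase by flow. Follow any change with DNA fibers to distinguish slower forks from reduced origin firing.
- For repair, deplete first, give 2 to 5 Gy or a short etoposide pulse, and follow γH2AX and RAD51 foci at 1, 4 and 8 hours. Include undamaged controls and compare matched cell cycle stages, because ES cells have high background γH2AX.

Trust effects that appear early in both clones, ideally reversing on washout, though recovery can be slow. If replication or repair defects appear only after the relevant genes change expression, suspect an indirect effect. Bank a western sample from every sequencing culture, and confirm depletion before making libraries.

If one job fails while another looks normal, the second may simply need less protein. That may not hold for your remodeler, so check by plotting the flow and imaging readouts against residual protein across degrader doses. If a readout never falls, conclude only that it tolerates the depletion you reached.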